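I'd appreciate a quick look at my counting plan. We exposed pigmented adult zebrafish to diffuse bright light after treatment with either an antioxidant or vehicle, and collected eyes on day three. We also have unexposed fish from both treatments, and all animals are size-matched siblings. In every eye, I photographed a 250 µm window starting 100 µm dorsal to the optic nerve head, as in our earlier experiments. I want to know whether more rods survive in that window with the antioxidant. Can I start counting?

Locating windows from the optic nerve is standard practice, and its weakness appears when the two sides of the nerve are treated as retinal halves. The nerve lies ventrally, so a central band of light damage can be called dorsal even when most of it is in the ventral half. A comparison of halves needs the midpoint of the retinal arc.

You are comparing one fixed location between treatments, so no damage gets assigned to a half. The nerve is a good, reproducible anchor for that purpose, and you can go ahead.

Code the images so that you are blind to treatment. Count rod nuclei in each 250 µm window, keeping section thickness and inclusion rules constant. Average the sections to obtain one value per fish, and express it relative to the unexposed mean for the same treatment. Then compare antioxidant with vehicle, using fish as your replicates.

Report the outcome as rod survival 100 to 350 µm dorsal to the optic nerve head, which also lets you set it beside your earlier counts.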